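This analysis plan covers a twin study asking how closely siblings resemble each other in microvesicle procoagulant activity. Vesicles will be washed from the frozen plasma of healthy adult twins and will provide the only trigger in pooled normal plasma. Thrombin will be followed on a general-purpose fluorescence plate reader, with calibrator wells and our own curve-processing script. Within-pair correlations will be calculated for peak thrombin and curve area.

Block tissue factor pathway inhibitor (TFPI) in the pool, and use neither corn trypsin inhibitor (CTI) nor added phospholipid. In calibrated automated thrombography, TFPI damps healthy donors' vesicles enough that most curves remain unfinished at 90 minutes, even without CTI. Our script would lack areas and overestimate peaks, while exclusions would bias the correlations. Completion requires both blockade and CTI-free plasma. Leaving out phospholipid preserves differences in activity.

Draw the pool into tubes causing little contact activation. Preincubate it with inhibitory anti-human TFPI antibody (100 µg/mL for 15 minutes at 37°C works for one against the C-terminus). Dispense 70 µL per well with 10 µL tenfold-concentrated vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Hold at 37°C for 10 minutes, add calcium and fluorogenic substrate, and acquire for 90 minutes. Calibrate in equally treated plasma.

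Our reader and pool differ from those in which this is known to work, so first test the weakest sample against a treated, vesicle-free blank. When the sample finishes and the blank stays flat, fix these conditions for all twins.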